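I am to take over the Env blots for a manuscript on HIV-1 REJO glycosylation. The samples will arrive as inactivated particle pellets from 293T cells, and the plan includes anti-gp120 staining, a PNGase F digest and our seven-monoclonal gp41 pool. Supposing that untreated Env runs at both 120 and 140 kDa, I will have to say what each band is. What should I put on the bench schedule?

My priority is an extra membrane probed with 2F5 at 2 µg/ml. On REJO from these cells, that gp41 antibody stains the slower band weakly and leaves the faster one clear. Our pool (181-D, 240-D, 246-D, 167-7, 1367, 2295 and 2556) stains neither, despite a strong reaction with free gp41. Its silence alone cannot justify writing "two gp120 species."

The digest can lend support. Under reducing conditions, PNGase F gives anti-gp120-reactive products around 60 and 90 kDa, which fit deglycosylated gp120 and gp160 without settling the assignment.

I will add Env-free particles and a known gp160 lane, loaded to equal the slower band by anti-gp120. Specific 2F5 signals of similar strength in the standard and sample would favor precursor. If the pool detects this standard, its blank on my sample would argue against precursor.

I cannot assume that the entire slower band is gp160, so I will omit any cleavage percentage. Barring a contrary control, I will write that this band likely includes uncleaved Env.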